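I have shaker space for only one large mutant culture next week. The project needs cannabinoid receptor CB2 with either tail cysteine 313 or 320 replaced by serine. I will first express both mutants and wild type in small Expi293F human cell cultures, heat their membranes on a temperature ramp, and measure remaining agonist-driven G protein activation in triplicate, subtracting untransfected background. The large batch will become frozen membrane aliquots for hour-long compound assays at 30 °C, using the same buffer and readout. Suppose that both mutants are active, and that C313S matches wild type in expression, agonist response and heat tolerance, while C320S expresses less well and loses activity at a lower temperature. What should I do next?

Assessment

C313S looks like the obvious candidate, so is there anything about the serine that could make its good showing misleading? Replacing a tail cysteine removes a thiol, but it can also remove a palmitoylation site and alter membrane anchoring, trafficking or desensitisation. That could matter in living cells. These assays, however, measure G protein activation in isolated membranes, where C313S matches wild type. Any effect of the substitution has left the required function intact.

What about the heat ramp? It warms the G proteins and lipids along with the receptor, so lost activity need not mean that CB2 has unfolded. If the G protein failed first, it could conceal a small difference between C313S and wild type. But C320S fails earlier in the same host membranes, which points to its mutation, and a shared ceiling could not reverse that ranking. Its lower expression might make its signal fade into the background sooner, but even then it would offer less receptor with no demonstrated advantage.

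Could the host cells be supplying the response? Expi293F membranes contain other receptors and have their own basal nucleotide exchange. Those contributions also appear in untransfected membranes, so an agonist-driven signal that remains after subtraction, across triplicates, is reasonably assigned to CB2.

Then there is the hour at 30 °C, which allows gradual inactivation as well as signalling. A ramp does not directly give a lifetime at a fixed temperature. Still, 30 °C is mild for a human receptor in its membrane, the buffer and readout are unchanged, and the heat profile gives me no reason to expect this mutant to decay faster than wild type. Nor is there a detergent extraction that might expose a weakness hidden by the bilayer.

I am confident that the small cultures answer the question that matters for this batch. Use next week's shaker space for C313S and prepare the frozen membrane aliquots as planned.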